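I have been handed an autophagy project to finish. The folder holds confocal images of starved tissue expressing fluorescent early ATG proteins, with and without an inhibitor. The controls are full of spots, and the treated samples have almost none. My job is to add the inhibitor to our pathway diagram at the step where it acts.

My instinct says recruitment, but that could be too early. Protein spread across many stalled membranes would look just as smooth as free protein.

I need membrane pellets from tissue treated exactly as for imaging. For each early protein, I will divide the treated pellet's target/membrane-marker ratio by the vehicle's, checking totals in the lysate. I also need a separate urea gel for ATG8–PE.

If binding drops with totals unchanged, I can argue for defective recruitment or retention. If it holds or rises, I look later: at or before lipidation if ATG8–PE falls, and at assembly otherwise.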